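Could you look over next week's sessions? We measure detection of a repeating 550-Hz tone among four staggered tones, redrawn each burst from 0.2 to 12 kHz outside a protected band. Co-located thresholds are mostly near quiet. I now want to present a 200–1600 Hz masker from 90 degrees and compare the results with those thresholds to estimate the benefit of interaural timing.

Your near-quiet baseline depends on easy segregation, which a three-octave masker will probably remove. Co-located thresholds could rise roughly 20 dB, although density predicts only a few, so your comparison could hide substantial release. Interleave both ranges at both locations, and compute co-located minus separated threshold within each range. To estimate the new baseline, measure masking with tones within a third of an octave of the signal, keeping count, level and timing constant. Start tracks above that threshold, and pilot first, because the 20 dB estimate is tentative.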